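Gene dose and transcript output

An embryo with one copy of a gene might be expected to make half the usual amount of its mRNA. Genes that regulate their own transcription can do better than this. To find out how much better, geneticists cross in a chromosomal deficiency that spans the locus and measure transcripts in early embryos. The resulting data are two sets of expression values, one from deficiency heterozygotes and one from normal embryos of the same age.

The answer can depend on which parent supplies the deficiency. A carrier mother makes her eggs with a reduced dose of many genes, and those eggs may support higher expression even of a strictly zygotic gene. Incomplete compensation can then pass for complete. Perform the cross both ways, and take the main estimate from carrier fathers mated to females of the same genotype as the control mothers. With R as the ratio of one-copy to two-copy means, the fraction recovered is 2R − 1. The gap between directions must be measured for each deficiency, since its generality is poorly known.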